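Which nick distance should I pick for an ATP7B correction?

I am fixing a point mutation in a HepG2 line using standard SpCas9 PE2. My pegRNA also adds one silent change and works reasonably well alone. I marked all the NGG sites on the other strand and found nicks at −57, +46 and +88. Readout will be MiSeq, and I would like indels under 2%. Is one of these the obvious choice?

Your list is missing the NAG sites, so hold off choosing. All three guides can nick the mutant allele while the pegRNA is nicking the other strand, and that invites indels. A guide matching only the corrected allele, called PE3b, acts mostly afterward. It has to overlap the edit, where there often is no NGG, but SpCas9's weak activity at NAG can give a useful nick.

Paste in the corrected sequence, silent change included, and rescan that strand for 20-mers followed by NGG or NAG. The best hits have a newly created PAM or an edited base within about ten bases of the PAM. Mismatches farther out discriminate poorly. Keep hits even if they nick just a few bases from the pegRNA nick.

Test these first, with your existing three as backups, in replicate beside untreated and pegRNA-only wells. Choose the highest correction-to-indel ratio among guides that stay under 2% and improve on the pegRNA alone. That last condition matters because experience with NAG is slight, and a dead guide looks beautifully clean.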